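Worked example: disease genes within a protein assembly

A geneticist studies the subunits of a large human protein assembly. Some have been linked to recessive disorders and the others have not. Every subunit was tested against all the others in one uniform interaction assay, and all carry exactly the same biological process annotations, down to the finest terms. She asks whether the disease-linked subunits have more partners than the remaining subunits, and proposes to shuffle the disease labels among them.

The choice of test depends on whether the two groups differ in function. Across a genome they usually do. Disease genes collect in certain processes, and those processes have distinctive connectivity, however evenly the interactions were screened. One then builds non-disease control sets by repeatedly swapping genes until the counts for all the overlapping annotations agree with those of the disease set.

Here every subunit has identical annotations. Any two subsets of equal size already have the same count for every term, so the mismatch is zero before a single swap. The proposed shuffle is the appropriate test.

Calculate the difference in median partner count between the disease-linked subunits and the rest. Reassign the labels at random 10,000 times, preserving the group sizes, and recalculate the difference each time. The two-sided p-value is (b + 1)/10,001, where b counts shuffles whose absolute difference is at least as large as the observed one.

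Report the difference with its p-value. The conclusion applies to this assembly, and an association would not show that having more partners causes disease.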